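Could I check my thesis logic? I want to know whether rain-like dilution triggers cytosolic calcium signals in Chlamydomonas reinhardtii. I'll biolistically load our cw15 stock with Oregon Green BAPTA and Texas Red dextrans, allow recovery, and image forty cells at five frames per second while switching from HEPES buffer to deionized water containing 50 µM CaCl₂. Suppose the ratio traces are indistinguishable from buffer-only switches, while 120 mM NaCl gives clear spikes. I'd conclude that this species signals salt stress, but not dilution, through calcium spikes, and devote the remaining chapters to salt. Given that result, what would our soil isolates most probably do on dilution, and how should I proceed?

The salt spikes would show that the dyes are loaded and the cells can respond, so I doubt detection is the problem. Five frames per second should catch transients lasting a second or more, and forty cells should reveal a common response. External calcium at 50 µM is modest, but still hundreds of times the resting cytosolic level, so influx remains possible.

What bothers me is the step from cw15 to the species. This strain lacks a normal wall, and dilution is largely a mechanical stimulus. In a walled cell, incoming water can press the membrane against the wall and load any connections between them. A naked cell can change shape and expand while its contractile vacuoles bail. I might have expected that to make it more sensitive, but if sensing depends on contact with the wall, or if years of growth without one have altered its osmoregulation, it could stay silent. Salt acts through shrinkage and ionic effects, so that control wouldn't establish that the swelling sensor works.

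The soil isolates presumably have walls, so they differ in precisely the structure that shapes this stimulus. Calcium responses to hypoosmotic shock are also widespread in walled cells, including plants and yeast. I therefore think it more likely than not that the isolates would spike on dilution despite flat cw15 traces, although I am unsure of the mechanism.

I would restrict the conclusion to cw15 and, before committing the chapters to salt, repeat the same switches on a walled wild type and a soil isolate alongside it. Biolistic loading can cross a wall, so the method should transfer. If the walled cells respond, dilution stays in the thesis.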